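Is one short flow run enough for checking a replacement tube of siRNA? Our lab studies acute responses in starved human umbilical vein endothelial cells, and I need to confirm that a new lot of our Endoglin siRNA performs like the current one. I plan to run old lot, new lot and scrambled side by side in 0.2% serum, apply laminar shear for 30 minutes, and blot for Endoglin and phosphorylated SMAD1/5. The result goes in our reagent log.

Your phospho-band arises because brief shear stimulates SMAD1/5 phosphorylation, and in starved cells that response drops when Endoglin is depleted. A working lot should therefore give you fainter bands for both targets than scrambled does.

Trouble starts when someone takes that drop to mean the cells need Endoglin for flow signaling in general. With 20% serum, the drop can't be detected at half an hour, and a day of shear leaves knockdown cells with considerably more phosphorylation than controls. A claim of that kind calls for full medium and both harvest times.

You, however, are asking whether two tubes do the same job in the assay you use them for. Your conditions produce a known effect, which is what a lot comparison needs, and a day-long run wouldn't improve the comparison.

Go ahead as planned. Use the same cell passage and siRNA concentration, put the lysates on one gel, and normalize to loading. If the new lot lowers both signals as much as the old one, within your usual replicate scatter, log it as accepted.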